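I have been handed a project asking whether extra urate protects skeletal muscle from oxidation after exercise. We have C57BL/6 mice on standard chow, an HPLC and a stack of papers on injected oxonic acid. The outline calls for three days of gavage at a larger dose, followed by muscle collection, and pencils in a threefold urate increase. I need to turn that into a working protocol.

The threefold figure has to go, because a bigger oral dose need not reproduce an injection. Chow-fed ICR mice can take 1.5 g/kg twice daily for one to three days and still have roughly saline-level plasma urate four hours afterward. With 1.5 g/kg inosine in each dose, they reach only about 120 µM.

I cannot assume a flat response in my strain either. Kunming mice can respond to oral potassium oxonate alone at 250 mg/kg daily for seven days, though with kidney injury. The evidence is thin, laboratories differ, and I cannot tell whether strain, duration, dose or assay explains it. My own pilot must decide.

First, I will set up saline, inhibitor, inosine and combination groups, starting from the twice-daily doses above. I will sample around one, two, four and eight hours after the last gavage, so that I can tell a brief peak from no response. If I fall back on the seven-day schedule, I will assess the kidneys too.

Next comes the assay. I will start with a top standard near 300 µM, using 5.95 µM per µg/mL, and go low enough to quantify saline and inhibitor-only samples. The pilot will refine both ends. I will make stock fresh at about 0.5 mg/mL, since alkaline stock at 5 mg/mL can crystallize during long refrigeration. Plasma will go straight into ice-cold 5% perchloric acid and be measured within a day.

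Then I must measure urate in muscle itself, because plasma can rise while tissue does not. Exercise and collection must fall within the confirmed window, as plasma heads back toward baseline over one to three days.

Finally, I will judge protection by comparing the combination with inhibitor alone, using the inosine group to check for precursor effects. If muscle urate never rises, I have not tested our question.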